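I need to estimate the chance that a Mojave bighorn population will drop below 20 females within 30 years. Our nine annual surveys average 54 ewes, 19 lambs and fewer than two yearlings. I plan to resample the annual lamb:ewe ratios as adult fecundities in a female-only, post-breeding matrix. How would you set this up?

Your yearlings look too few, as is common in desert bighorn surveys. Both sexes are probably being called ewes, which would make your plan overstate risk.

Resample R = lambs / (ewes + all yearlings). Assign R to adult females and 2R to yearling females, who also represent the males, then halve both for daughters. This recovers the lamb count given equal yearling sexes in the denominator and matching yearling shares in model and survey.

Whether forecasts improve is unsettled, so compare them with later abundance. Unless poor survival or coverage explains your shortfall, simulate with the pooled rates.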